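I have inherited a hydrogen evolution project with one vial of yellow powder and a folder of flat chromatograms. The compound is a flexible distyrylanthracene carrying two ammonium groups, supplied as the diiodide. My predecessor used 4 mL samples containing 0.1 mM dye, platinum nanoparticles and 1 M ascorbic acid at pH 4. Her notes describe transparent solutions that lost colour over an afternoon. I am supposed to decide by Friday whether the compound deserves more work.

I doubt she ever illuminated the active form. This dye needs packing to stop it wasting excitation through motion. Molar donor sounds salty enough to cause that, but ascorbate can dissolve the dye, probably by exchanging with its counterion. The powder contributes only 0.2 mM iodide.

I will titrate sodium iodide into the real donor mixture, locate the plateau in fluorescence quantum yield and look for particles under the microscope. My provisional recipe is 100 µL of 1 M sodium iodide in a final 4 mL, added after the dye and 3 nm platinum particles at about 8 µM platinum. That gives 25 mM iodide, which should still allow platinum to work. Then I will purge with nitrogen and stir under white light at 100 mW/cm².

I will mix quickly and skip any heating and slow cooling, since larger crystals can be around ten times less active. These figures have little replication behind them, so I will run triplicates.

A matched vial gets 100 µL of water instead. If only the iodide vial works, and activity stays with its filtered solid, the compound deserves more time.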